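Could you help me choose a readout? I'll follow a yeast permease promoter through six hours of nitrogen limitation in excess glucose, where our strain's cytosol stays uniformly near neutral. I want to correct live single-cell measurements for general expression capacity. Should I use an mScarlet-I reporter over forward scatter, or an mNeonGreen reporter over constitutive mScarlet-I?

Whenever you stress cells, ask whether the stress alters the reporter's ability to signal, since that would masquerade as biology. Driving lipid into lysosomes, for example, can make them less acidic, so an acid-triggered delivery reporter probably misses some arrivals.

The yeast counterpart follows glucose withdrawal. Some cells turn strongly acidic, which probably dims mNeonGreen while mScarlet-I keeps shining, creating a false low-expression population. There I would choose red over scatter.

That artifact requires a pH drop, though, and your cells keep both their glucose and their neutral cytosol. Scatter captures only size, whereas a second protein tracks the expression capacity you want to correct for. Use mNeonGreen over constitutive mScarlet-I.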